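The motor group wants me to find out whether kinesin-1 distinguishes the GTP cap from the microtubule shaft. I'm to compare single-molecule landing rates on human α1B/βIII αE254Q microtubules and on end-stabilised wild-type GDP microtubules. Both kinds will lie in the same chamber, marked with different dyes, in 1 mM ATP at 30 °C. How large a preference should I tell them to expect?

Variation in motor concentration often spoils landing rates, but a shared chamber takes care of that. The less obvious matter is that I'm offering a binding partner a surface tiled entirely with a modified protein. Whatever the modification does to one tile's fit is done everywhere, so the spacing and shape of the whole surface may shift, even far from the altered residue.

For kinesin, that surface is the Q lattice, which probably magnifies its substitution in just this way. It curves, often has 12 protofilaments, and is expanded over GDP by only 0.8 Å per dimer, against 1.7 Å for the best mimic. If the motor reads spacing, I could underestimate its preference or miss it. If it reads curvature, I could find a preference unrelated to the cap. I can't derive the motor's response from these figures, so I shouldn't promise a number.

I'll tell them that Q on its own misrepresents the cap, and that the tracks should be roughly one part Q to four parts αE254N. At 10 µM total with 1 mM GTP, I'll measure seeded growth across 5–30% Q, including both pure mutants and recombinant wild type. I want the fraction that matches wild-type speed, stays straight and binds 40 nM EB3 evenly. Once it also shows normal persistence length and mostly 13 protofilaments, I'll grow fresh tracks without EB3 and count landings on those.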